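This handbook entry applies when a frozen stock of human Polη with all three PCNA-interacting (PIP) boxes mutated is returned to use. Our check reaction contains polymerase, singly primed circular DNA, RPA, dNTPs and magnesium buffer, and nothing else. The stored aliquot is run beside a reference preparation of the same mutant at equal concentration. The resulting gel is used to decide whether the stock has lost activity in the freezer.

1. Confirm the reaction components. When RFC loads PCNA or monoubiquitinated PCNA, even a healthy triple PIP mutant extends less, apparently because the primer end is obstructed. This reaction has no clamp or loader, so read it directly.
2. Measure the fraction of primers extended beyond a fixed length, using an unsaturated time point so that differences remain visible.
3. Divide the stock's value by the reference value, since both should have equal activity.
4. Keep the stock if the ratio is one within replicate scatter. Treat a reproducible shortfall as lost activity.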